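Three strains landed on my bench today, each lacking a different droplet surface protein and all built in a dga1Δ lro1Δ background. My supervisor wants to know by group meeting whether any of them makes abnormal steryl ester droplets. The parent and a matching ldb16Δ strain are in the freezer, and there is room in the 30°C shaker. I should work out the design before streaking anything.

What would a hit look like in that shaker? These cells make no triacylglycerol, and at 30°C they have only a few little droplets, sometimes none. Even removing seipin barely shows there, so three negatives would tell me very little.

I need a shaker at 37°C for 24 hours. That drives up steryl ester content and droplet number, and seipin complex mutants develop an obvious mix of minute and oversized droplets. There is no need to age the cultures for days.

From overnight precultures, I'll seed all five strains in triplicate at OD600 0.1, using synthetic medium with 2% glucose and no inositol, and shake at 200 rpm. A second set stays at 30°C. Once I know the cells are stationary and alive, I'll image them with 1 µg/mL BODIPY 493/503. For each genotype I want a histogram of about 1,500 diameters and counts from at least 100 cells, including empty ones.

Unless the warm parent gains droplets and ldb16Δ stands out, I won't report any negatives. My genes may not respond as seipin does, and heat also changes membrane lipids, so I can't attribute a hit solely to extra steryl ester.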